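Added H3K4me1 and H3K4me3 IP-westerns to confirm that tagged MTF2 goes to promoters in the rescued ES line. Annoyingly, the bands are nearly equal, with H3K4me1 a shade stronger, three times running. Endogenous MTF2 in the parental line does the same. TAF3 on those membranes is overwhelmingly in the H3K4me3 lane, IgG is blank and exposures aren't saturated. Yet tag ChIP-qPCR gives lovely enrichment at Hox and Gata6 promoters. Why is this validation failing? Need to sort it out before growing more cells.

Your validation isn't failing. This is the expected pattern for MTF2, which spreads with PRC2 across broad regions around bivalent CpG island promoters. These regions carry similarly low levels of H3K4me3 and H3K4me1, so expect nearly equal bands, often with H3K4me1 a shade stronger. That lean is not evidence of enhancer binding. TAF3 binds H3K4me3 directly at active promoters, hence its strong preference.

The IP-westerns report the marks across all the chromatin MTF2 occupies, whereas your ChIP-qPCR tests location. The tagged protein matches the endogenous one and occupies the right promoters, so stop repeating the blots and grow your cells.

If you haven't already, run the tag ChIP on untagged parental cells and include an active promoter and a gene desert as negatives. For a western in the figure, use leftover chromatin to compare H3K27me3 with H3K27ac, where MTF2 should clearly favour H3K27me3.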